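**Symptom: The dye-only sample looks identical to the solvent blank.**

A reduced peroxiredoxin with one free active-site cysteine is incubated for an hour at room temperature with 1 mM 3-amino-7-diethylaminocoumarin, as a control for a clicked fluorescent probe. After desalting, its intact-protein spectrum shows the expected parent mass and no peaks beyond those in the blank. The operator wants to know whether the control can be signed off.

The usual approach assumes that a dye-only control is unreactive, which can fail when the dye is an aryl-type azide. At millimolar levels, such an azide can modify a reactive thiol within an hour without copper, giving a sulfenamide (azide mass minus 28.01 Da) and a sulfur-loss peak (−32.06 Da). The compound used here is the amine, however, so there is no azide for the cysteine to attack. The ordinary reading holds. Record that the fluorophore gave no detectable covalent labeling under these conditions, and sign off the control.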